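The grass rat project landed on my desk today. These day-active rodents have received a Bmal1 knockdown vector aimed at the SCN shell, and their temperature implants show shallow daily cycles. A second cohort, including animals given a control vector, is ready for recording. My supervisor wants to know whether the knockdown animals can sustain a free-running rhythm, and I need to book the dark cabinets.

The standard choice would be a fortnight on wheels and one periodogram each, but that could certify a rhythm that is about to vanish. Mice missing Bmal1 in AVP cells tend to hold on to a weak home-cage rhythm, while most stop running rhythmically 10–20 days into darkness. So I can't assume wheels will firm up these shallow cycles. If I only needed a period shift in a strongly rhythmic animal, the device would worry me less.

I'll book 28 days and compare groups on matching readouts and matching days. Most importantly, every animal gets its own chi-square periodograms for week one and week four, so a good start can't carry a bad finish. I'll report the share rhythmic in each week and date any breakdown from the actograms. Controls must pass on seven days of data, and I need enough wheel turns from the knockdowns for a failure to mean something.

Reports from different labs conflict, wheels aren't a proven cause, and this is another species. To check for myself, I'll keep temperature logging on and leave half the cages without wheels. If only running deteriorates, I'll suspect that output. If everything deteriorates, but only in wheel cages, I'll suspect wheel access. If both housing groups deteriorate, time in darkness is the likelier explanation.

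Even then, the SCN might still be cycling. If we can get a clock reporter into this species, I'll follow shell and core separately through each cycle in slices, remembering that an effect can fade in culture yet persist in the animal. Any conflict would call for cell-specific fiber photometry. I'd remove a 24-hour moving average, smooth the trace, mark peaks halfway between rising and falling zero crossings, and read periods from successive peaks.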